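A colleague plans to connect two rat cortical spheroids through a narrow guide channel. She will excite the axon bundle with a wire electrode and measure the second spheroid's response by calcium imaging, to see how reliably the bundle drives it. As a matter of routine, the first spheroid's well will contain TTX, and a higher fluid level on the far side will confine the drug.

This plan could understate reliability. In two-chamber mouse hippocampal chips, upstream TTX suppresses most downstream evoked responses despite counterflow, likely by reaching the stimulated axons, while spontaneous firing rates look healthy. CPP plus CNQX is the better bet there, but spheroids need their own check. She should count responses and electrically recorded spikes in one preparation at baseline, after sham exchange, under 50 µM upstream antagonists, and with TTX added. Loss confined to the last stage favors the antagonists. That check should precede the main imaging series.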